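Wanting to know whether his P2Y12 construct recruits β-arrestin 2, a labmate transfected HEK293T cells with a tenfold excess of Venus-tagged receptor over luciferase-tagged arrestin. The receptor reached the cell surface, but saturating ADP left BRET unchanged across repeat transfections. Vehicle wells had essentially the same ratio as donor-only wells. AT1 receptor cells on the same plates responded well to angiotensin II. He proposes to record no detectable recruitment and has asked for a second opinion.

His reading is sound. Receptor excess hides an agonist response when a constitutively active receptor gathers up arrestin before ligand is added, as highly expressed P2Y1 does. That leaves a raised resting BRET signal, which an inverse agonist can lower, and it calls for a wide downward titration of receptor DNA.

Here the vehicle ratio matches the donor-only ratio. Net basal BRET, the difference between them, is about zero, so there is no pre-existing signal to mask an ADP response. Diluting the receptor to relieve basal recruitment would serve no purpose, and the usual acceptor excess was appropriate.

He should finish the analysis normally, dividing acceptor emission by donor emission and subtracting the vehicle ratio from the ADP ratio. He should report that difference with its uncertainty, alongside the baseline and the AT1 control, which shows that the arrestin reporter and instrument worked. The entry can say that ADP produced no detectable β-arrestin 2 recruitment with these constructs in these cells. It should make no claim about P2Y12 in other systems.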